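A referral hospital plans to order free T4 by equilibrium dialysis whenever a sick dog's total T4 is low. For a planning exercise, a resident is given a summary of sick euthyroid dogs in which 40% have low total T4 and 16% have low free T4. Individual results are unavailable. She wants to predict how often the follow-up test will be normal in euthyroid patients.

Subtracting 16% from 100% gives 84%, but this counts dogs with normal total T4, who would never get the follow-up test.

Take N sick dogs, with fraction t having low total T4 and fraction f having low free T4. Illness seldom lowers free T4 alone, so assume that all fN low results fall among the tN dogs. If high results are rare, tN − fN of those dogs have normal free T4. Dividing by tN gives:

p = 1 − f/t.

Here p = 1 − 0.16/0.40 = 60%.

This approximation inherits the measurement conditions and illness severity behind its inputs. Laboratories get conflicting results for unexplained reasons, so without local data the resident should state a range of 41% to 97%. Even that rests on limited evidence and may not transfer. She should check by requesting her laboratory's figures for comparable euthyroid dogs with low total T4, using its current kit and reference interval.

Every dog in this derivation is euthyroid, so low free T4 cannot establish hypothyroidism. Patients need retesting after recovery, two to four weeks after discharge.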